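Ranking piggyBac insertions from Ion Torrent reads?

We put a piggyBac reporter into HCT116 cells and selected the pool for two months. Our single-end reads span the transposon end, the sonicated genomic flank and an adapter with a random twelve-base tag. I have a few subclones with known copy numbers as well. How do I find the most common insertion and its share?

Best answer: A quick analysis could name the wrong winner and understate its share. If an insertion's flank differs from the reference, a 95% whole-read BLAT identity filter can reject nearly all its reads. Use BWA-MEM, requiring confident mapping and an exact match over the first three genomic bases.

Then divide each site's distinct tags by the total across sites. Even corrected shear-length counts shortchange dominant insertions, because lengths run out. Raw reads can come closer.

Evidence on your platform is lacking, so verify that subclones with k copies give k sites near 1/k each.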